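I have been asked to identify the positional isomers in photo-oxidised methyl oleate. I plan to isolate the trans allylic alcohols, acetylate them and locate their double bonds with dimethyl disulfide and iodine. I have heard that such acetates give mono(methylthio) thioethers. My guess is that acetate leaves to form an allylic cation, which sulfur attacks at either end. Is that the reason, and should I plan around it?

My cation is plausible but unproven, so I won't build on it. The effect itself is real. Given four days at room temperature, some trans monounsaturated allylic acetates yield chiefly two isomeric thioethers, with no detectable bis adduct. If I read those conventionally, I could misplace a bond or count one oxidation product twice, because they locate only the three-carbon allylic unit. Once I know which end carries oxygen, the double bond must join the other two carbons. I will split each fraction and hydrogenate one portion to place that oxygen by GC-MS.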